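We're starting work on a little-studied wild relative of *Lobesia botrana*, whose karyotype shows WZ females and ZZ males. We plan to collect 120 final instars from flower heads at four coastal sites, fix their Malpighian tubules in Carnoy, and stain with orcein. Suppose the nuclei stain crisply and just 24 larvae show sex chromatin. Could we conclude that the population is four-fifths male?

The first question with an unfamiliar moth is whether it has a W at all, and your karyotype answers that.

But your conclusion would rest on negatives, at a stage when nobody has established how often true positives are recognisable. A feature that depends on how a cell packs its contents can become invisible as the cell matures, without any fault in the preparation.

Your 96 supposed males could thus include females, and you might go looking for the cause of a bias that doesn't exist. The slides alone would place the sample's female fraction anywhere from 20% to 100%.

In *L. botrana* itself, the W body is clear in third instars, tiny or absent in the large nuclei of fifth instars, and fragmented in adults. Active transcription on the W may disrupt it, though that is unproven. Other tortricids, including codling moth, keep a large single body, so for your species this is only a suspicion.

To settle it, identify testes or ovaries as you dissect, then have someone score the tubules blind, reading many nuclei per animal. If late scoring is sound, larvae with ovaries should reliably show a body and those with testes should not. Otherwise, use the gonads for your ratio, or validate the stain on larvae around the third instar. Until then, report 24 females and 96 undetermined, because a crisp negative from a final instar doesn't yet identify a male.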